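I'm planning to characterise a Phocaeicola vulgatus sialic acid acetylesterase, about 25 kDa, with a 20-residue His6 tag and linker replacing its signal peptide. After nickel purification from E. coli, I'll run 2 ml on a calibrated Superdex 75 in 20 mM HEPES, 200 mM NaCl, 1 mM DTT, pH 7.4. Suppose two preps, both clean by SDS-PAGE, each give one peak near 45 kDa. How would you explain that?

I'll start with the sizes. A monomer is about 25 kDa, or 27 if that figure excludes the tag, so a dimer would be 50 to 54 kDa. An apparent 45 kDa is a little under that, but reasonable for a compact dimer given ordinary calibration error, and it falls within Superdex 75's useful range.

The column responds to hydrodynamic size, so could this be an extended monomer? To look 1.7 to 1.8 times heavier, it would need a Stokes radius roughly 20% larger than a globular protein of its mass. An esterase of this size most likely has a single compact SGNH-type hydrolase domain, leaving little scope for elongation. The 20-residue tag and linker will be floppy, but I'd roughly estimate that they bring the apparent mass to the low 30s at most. Reaching 45 would take considerably more disorder, and nothing here suggests that.

I also wonder whether the preparation could be joining subunits artificially. The 1 mM DTT makes stray disulfides unlikely. Leached nickel can bridge His tags, but I'd expect that to give a variable mixture of species rather than the same single peak in two preps. The 200 mM NaCl should suppress nonspecific electrostatic interactions, and the clean gels argue against a bound E. coli partner.

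I'd therefore explain the peak as a homodimer, most likely noncovalent, in this buffer and at this concentration. SDS separates the subunits, so a single band near 25 kDa fits. I'd report an apparent mass of about 45 kDa, consistent with a dimer, and use SEC-MALS if I later needed a mass independent of shape.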